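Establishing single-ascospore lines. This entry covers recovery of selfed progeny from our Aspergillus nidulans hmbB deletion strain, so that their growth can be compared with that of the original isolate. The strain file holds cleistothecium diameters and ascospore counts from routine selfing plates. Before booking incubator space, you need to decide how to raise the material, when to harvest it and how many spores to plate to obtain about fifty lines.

1. Pour 40–45 mL of complete medium per 9 cm dish and never seal the lid. Taped or ordinary unsealed plates give tiny, nearly barren cleistothecia, so the filed counts may understate attainable yield several hundredfold.
2. Inoculate sparsely and incubate in darkness at 37 °C, outside airtight boxes. Colonies need free edges because the few normal-sized bodies form at the perimeter.
3. Include taped and ordinary-depth unsealed dishes to check the benefit yourself. Evidence is limited, and wild type cannot validate the setup because it fruits either way.
4. Pick large perimeter bodies at four weeks, watching for drying meanwhile. Expect roughly 10,000 spores each. At two weeks spores are fewer but more often alive, so harvest a separate plate then too. By six weeks they are abundant but essentially dead.
5. Clean, crush and count microscopically, since reddish granules can pass for spores.
6. Plate at least 100,000 spores, pooling as needed. With fewer than one in a thousand viable at four weeks, this gives only dozens of colonies, so plate extra to secure fifty lines.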